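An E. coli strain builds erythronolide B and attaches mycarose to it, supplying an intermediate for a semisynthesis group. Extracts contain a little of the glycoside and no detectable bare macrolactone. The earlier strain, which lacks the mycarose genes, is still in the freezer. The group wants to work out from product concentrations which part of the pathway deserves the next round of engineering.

Start from what sets each concentration. Let P be the molar aglycone output without sugar genes. Adding those genes multiplies total output by some factor R, and a fraction f of that total is glycosylated. Then glycoside G = fRP and free aglycone A = (1 − f)RP.

Conversion is G/(G + A) = f. Because R cancels, conversion can be perfect while output has collapsed. Recovering R requires the frozen strain:

R = (G + A)/P.

Grow both strains in matched biological triplicates, calibrating each compound separately and checking extraction recovery.

If R is near one, expect less from sugar engineering. If it is far below one, work on sugar metabolism first. TDP-mycarose comes from TDP-4-keto-6-deoxy-D-glucose, so inactivate the competing rmlC, wecDE and vioAB where present, keeping rmlA and rmlB, which make that precursor. Tenfold gains are possible even when f is already one.

Read 1/R as rough headroom only. The mechanism is unresolved and the evidence rests mainly on desosamine, so compare absolute G with the parent and recalculate R.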